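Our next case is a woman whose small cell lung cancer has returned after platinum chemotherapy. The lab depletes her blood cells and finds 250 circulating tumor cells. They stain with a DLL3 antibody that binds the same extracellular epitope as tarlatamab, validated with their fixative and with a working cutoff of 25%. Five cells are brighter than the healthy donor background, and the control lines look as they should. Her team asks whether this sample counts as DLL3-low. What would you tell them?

Think about when a negative stain can mislead you about a drug's target. One way is for the stain to recognize DLL3's cytoplasmic tail while the drug grabs the outside. Splicing may then change the part you see and preserve the part you treat. In that setting, you'd want an extracellular stain and the tail's transcript sequence before concluding anything.

Now look at her antibody. It shares the drug's epitope. A change confined to the tail can't hide that site from our stain, so we have no reason to order the extra work.

Go ahead and do the ordinary calculation. Five divided by 250 is 2%, well below this lab's cutoff. You report DLL3-low, with the tarlatamab epitope detected on 2% of the sampled tumor cells. On average, that's an unfavorable sign for benefit.

Attach the limits you would give any negative stain. There may be protein below your detection limit, and a tube of blood doesn't sample every metastasis. Her oncologist then weighs the result with the rest of her clinical picture.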